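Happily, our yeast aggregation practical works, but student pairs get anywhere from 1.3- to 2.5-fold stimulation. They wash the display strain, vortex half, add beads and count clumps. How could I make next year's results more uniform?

Standardize the vortexing first, since shear is the stimulus and students apply it very differently. Specify one tube type, volume, marked speed and timed duration, perhaps 60 seconds, and trial it beforehand.

Next, protect the unvortexed control. With an adhesin such as Als5p, even one spin with gentle resuspension can activate cells, shrinking the apparent stimulation, and resting may not undo it. Try skipping the wash: grow one batch for the whole class in buffered medium that also serves for the assay, and hand out equal aliquots to be mixed only by gentle inversion. If you must wash, do it as one batch and check it against never-centrifuged cells in your trial.

Resuspend the beads before dispensing, incubate everything on one mixer for a fixed time, and define a clump with a photograph. Scoring the fraction of 100 beads in clumps, on coded samples, beats counting clumps, whose number can fall as they merge. Some spread will remain because ratios amplify counting noise, so pool the class's raw counts.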